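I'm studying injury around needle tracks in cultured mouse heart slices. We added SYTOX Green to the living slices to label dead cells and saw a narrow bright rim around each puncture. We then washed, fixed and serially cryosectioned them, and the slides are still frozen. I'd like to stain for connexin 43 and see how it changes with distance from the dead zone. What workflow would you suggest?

Capture the SYTOX Green on dry sections before any liquid touches them. The rim can survive processing, yet rehydration can let dye reach all nuclei, probably because every cell is now permeable. Imaging after staining could make you count formerly living muscle as dead, and even a first look in PBS is unsafe.

Let the slides warm in a shut jar of desiccant, then air-dry them in the dark. Without mountant or coverslip, record the fluorescence and full tissue outline, and confirm that the rims resemble those you saw in culture.

Next, stain those sections for connexin 43. Match each image pair by needle holes and tissue borders, never by connexin signal. Trace the dead zone on the dry image, carry it over, and calculate stained area per tissue area in equal distance bands much wider than the alignment error.

This precaution rests on qualitative observations in tumor slices, so photograph a spare heart section dry and again wet. If a slide gets wet early, use its dry neighbor.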